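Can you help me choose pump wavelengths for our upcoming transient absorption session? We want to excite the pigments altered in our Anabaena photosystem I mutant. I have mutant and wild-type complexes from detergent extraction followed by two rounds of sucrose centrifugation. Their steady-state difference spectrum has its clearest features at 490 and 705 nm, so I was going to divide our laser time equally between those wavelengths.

A spectrum like yours combines changes inside the complex with differences in whatever copurifies. Unequal loose carotenoid can create a 490 nm feature, so test that target before spending laser time on it.

1. Scan both preparations against matched blanks, with absorbance around 0.8 at 680 nm.
2. Add one volume of sucrose-free buffer containing 0.05% dodecyl maltoside.
3. Centrifuge both through fresh 10–30% sucrose gradients in that buffer, using swinging buckets for 12 hours at 240,000 × g.
4. Take matching oligomer bands and rescan.
5. Scale each baseline-corrected spectrum so that its 550–750 nm area equals its chlorophyll count per monomer, then superimpose the earlier and later mutant-minus-wild-type traces.

If only the 705 nm feature survives unchanged, concentrate on it. Keep 490 nm if that feature holds steady, exceeds wild-type batch variation and is confirmed by pigment analysis afterward. Repeat the gradient if it merely fades, because the number of rounds needed is not well established. If the red feature changes, check for damage or free chlorophyll first.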